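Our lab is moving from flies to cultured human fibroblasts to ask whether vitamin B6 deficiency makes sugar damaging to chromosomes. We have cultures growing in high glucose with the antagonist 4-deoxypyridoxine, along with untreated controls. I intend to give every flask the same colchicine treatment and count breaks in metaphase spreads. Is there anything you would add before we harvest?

Check arrest first. In glucose-treated fly brains lacking normal pyridoxal kinase, roughly two-fifths of mitotic cells keep spindles despite colchicine. Whether your fibroblasts do is unknown. Immunostain parallel colchicine-treated cultures for tubulin, and count the fraction of mitotic cells with spindles. If spindles disappear, harvest normally. If they persist, try 1.7 mM tyrosine in every group throughout the incubation, which roughly halves resistance in those brains. Adopt it only if arrest improves and breakage matches that in cultures without the supplement. Reserve pyridoxal phosphate for rescue controls, because it also suppresses breakage.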